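To tell whether Staphylococcus aureus CC398 belongs to a human or a livestock lineage, microbiologists check three DNA variants. These identify the livestock lineage common in Europe and North America, but a separate Chinese animal lineage comes out as human. A test keyed to one member of a family can leave its relatives uncounted.

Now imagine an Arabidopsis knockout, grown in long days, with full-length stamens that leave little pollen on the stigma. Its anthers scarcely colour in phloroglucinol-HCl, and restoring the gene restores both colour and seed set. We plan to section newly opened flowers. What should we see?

Notice that we again have one marker representing a family, so unmarked members will read as absent. Lignins are the family, and coniferaldehyde residues the marker. We risk underestimating the lignin and wrongly predicting sealed anthers. Nor does the rescue connect colour to fertility, because the gene might influence each separately.

We may well see open anthers. Staining can all but vanish, probably through changed composition, while lignin autofluorescence and opening remain normal and the pollen aborts. That is a known possibility of unknown frequency. So compare at least three plants with wild type, extending the sections across stages 11 to 13. Check autofluorescence, and apply Alexander stain to whole anthers, where aborted grains appear green and shrunken. Until you have seen both opening and contents, write that the cause of low release is undetermined.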